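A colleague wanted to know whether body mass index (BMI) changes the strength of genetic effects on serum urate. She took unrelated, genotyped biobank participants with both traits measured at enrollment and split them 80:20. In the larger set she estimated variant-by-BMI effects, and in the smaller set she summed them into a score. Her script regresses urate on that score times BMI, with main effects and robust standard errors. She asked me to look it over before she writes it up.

BMI is itself heritable, and nothing in this design establishes which trait modifies which. If urate modifies genetic effects on BMI, measured BMI contains g×urate, where g is a genetic value. Her scan will pick up g's variants, so her product will contain roughly g²×urate, which predicts urate by construction. That biases the coefficient, so neither robust errors nor replication will help.

She should put BMI's polygenic score in the product, since it does not carry g×urate. With both traits standardized, she needs one more discovery scan, BMI ~ variant + covariates. In the target set, she should standardize the resulting score, S_BMI, and confirm that it predicts BMI. Using the standardized additive and interaction scores from her original scan, she then tests the product in this model:

urate ~ S_add + BMI + S_int + S_int×S_BMI + covariates

Next she should swap the traits, repeat both scans and correct for two tests. One significant direction is informative only if the other had reasonable power. A signal that appears only with measured BMI remains unresolved, because the score can miss real effects.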